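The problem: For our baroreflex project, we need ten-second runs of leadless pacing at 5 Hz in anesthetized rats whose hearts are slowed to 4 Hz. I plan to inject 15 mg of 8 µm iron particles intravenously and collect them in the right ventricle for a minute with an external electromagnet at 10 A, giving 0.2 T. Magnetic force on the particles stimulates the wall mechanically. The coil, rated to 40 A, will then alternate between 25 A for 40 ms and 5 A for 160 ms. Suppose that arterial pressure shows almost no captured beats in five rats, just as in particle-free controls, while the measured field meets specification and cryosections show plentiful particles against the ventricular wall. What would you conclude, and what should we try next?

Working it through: The field is right and the particles reached the wall, so the easy move is to call the stimulus too weak and go to 40 A. I want to see what else could explain the failure first.

Refractoriness shouldn't abolish capture, because 5 Hz pulses sweep through a 4 Hz cycle and repeatedly land in diastole. Arterial pressure could miss some weak premature beats, but sustained pacing at this modest rate should show. Could the iron already be saturated? Roughly spherical iron particles saturate around 0.7 T, and linear scaling gives 0.5 T at the peak, so the pulses should increase force substantially.

That leaves me looking at the rest of the waveform. The 5 A interval presumably retains the particles, but it still supplies about 0.1 T. Whatever holds iron against flowing blood also presses it into the wall and keeps it magnetized in clumps. The collection step presses about four times harder for a full minute. From collection onward, the tissue is never unloaded.

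That could matter because mechanically activated currents commonly adapt under sustained load, and mechanical capture of the heart is known to fade with repetition and recover with rest. Pinned particles also cannot lift away and strike again, so each intended tap becomes a squeeze of an already indented spot. Against this, the holding force is only about a twenty-fifth of the peak, so I can't assume that it desensitizes the wall. It could still keep the particles pinned, though, and the sections are consistent with that. Going to 40 A would leave this untouched while increasing pulse heating about two and a half times.

I conclude that this waveform fails, without yet rejecting the method. Continuous loading is my leading suspect, though I hold that with only moderate confidence. I would keep the 25 A, 40 ms pulses and drop to zero current between them, starting after a brief field-free pause and comparing with the original waveform in the same rats. Since release risks washing particles into the lungs, I would watch retention by ultrasound, so that lost particles aren't mistaken for an unresponsive wall.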